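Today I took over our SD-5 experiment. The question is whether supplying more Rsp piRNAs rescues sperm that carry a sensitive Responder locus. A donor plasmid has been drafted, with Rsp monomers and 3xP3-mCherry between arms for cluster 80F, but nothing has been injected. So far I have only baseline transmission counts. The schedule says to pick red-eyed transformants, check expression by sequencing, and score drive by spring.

What would I believe if drive stayed the same? With this design, very little. Leaving 3xP3 in the cluster could yield Rsp RNAs that appear in my libraries yet protect nothing, so the expression check could pass while the answer was falsely negative. This worry rests on slim evidence, but two loxP sites around mCherry cost almost nothing. I am adding them today.

Once the insertion is validated, I will introduce Cre, collect chromosomes that have lost the red signal, remove Cre, and check by PCR that only the marker has left. That line is my real experiment. Its marked ancestor and the parental chromosome go beside it, background matched, with testis sequencing and at least ten fathers each.

For independent support I will try boosting native Rsp through a kipferl mutant. Ovary data or RT-qPCR cannot qualify it. I need replicated evidence that the small RNAs rise in testes of my SD-5 mutant males, and even then other repeats could contribute.

Should the clean line overexpress without rescuing, my claim covers only that dose against SD-5.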